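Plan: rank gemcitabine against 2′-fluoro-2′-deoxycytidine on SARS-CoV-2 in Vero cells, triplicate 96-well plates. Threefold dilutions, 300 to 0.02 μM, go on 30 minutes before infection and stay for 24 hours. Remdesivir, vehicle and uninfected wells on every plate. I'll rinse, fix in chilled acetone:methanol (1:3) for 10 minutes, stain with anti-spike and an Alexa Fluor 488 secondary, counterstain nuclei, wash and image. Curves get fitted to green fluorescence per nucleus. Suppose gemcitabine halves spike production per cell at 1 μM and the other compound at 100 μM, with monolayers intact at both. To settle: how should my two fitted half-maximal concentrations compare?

If this ranking came out wrong with every control looking fine, the likeliest hiding place would be something specific to the test compounds, which remdesivir and vehicle wells cannot reveal. One candidate is dimming of the dye without any loss of spike. That would need enough compound left at imaging to absorb or quench a large share of the signal. These small, soluble nucleosides absorb in the ultraviolet, far from 488 nm, and rinsing, solvent fixation and staining washes remove nearly all of them, so this is implausible.

Antibody binding to unrelated proteins would add a background, which your uninfected wells measure. To shift a midpoint appreciably, it would have to be large and change with dose, and there is little reason to expect that.

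The fit deserves a little care, because 300 μM is only threefold above the weaker compound's midpoint and its curve probably won't reach bottom. Fixing the lower plateau at the uninfected value and the upper at vehicle handles this, and the remaining error should be small beside a hundredfold gap.

With intact monolayers, fluorescence per nucleus should track spike per cell. Expect about 1 μM for gemcitabine and about 100 μM for 2′-fluoro-2′-deoxycytidine, making gemcitabine roughly 100 times more potent.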